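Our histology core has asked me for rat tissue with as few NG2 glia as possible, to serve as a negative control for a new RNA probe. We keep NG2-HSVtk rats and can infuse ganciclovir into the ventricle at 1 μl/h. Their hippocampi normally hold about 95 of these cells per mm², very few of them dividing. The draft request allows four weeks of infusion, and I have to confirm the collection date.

Collect the infused hippocampus after two days at 10 mg/ml, which delivers 240 μg daily. I expect under 95 × 0.01 cells per mm², so fewer than one. Four weeks sounds necessary only if division stays rare. In practice, losses push the remaining glia to divide, apparently exposing nearly all of them to the drug within 48 hours.

Other groups have had mixed outcomes, so I will verify that adjacent sections lack cells labeled for both NG2 and Olig2. I will also warn the core to expect inflammation and substantial neuronal loss.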